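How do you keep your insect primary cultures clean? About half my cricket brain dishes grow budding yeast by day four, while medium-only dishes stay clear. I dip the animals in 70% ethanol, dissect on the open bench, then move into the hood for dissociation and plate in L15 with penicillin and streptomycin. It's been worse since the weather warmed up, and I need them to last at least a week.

The yeast is almost certainly arriving with the crickets or during dissection, given your clean medium controls, and penicillin and streptomycin won't touch it. Cuticle and regurgitated gut contents are the likeliest sources, followed by bench air.

Withhold food overnight, leaving water, then chill the animals and wash off debris. Give them one to two minutes in 70% ethanol and two sterile rinses. Dissect in the hood if possible, using one set of instruments for cuticle and another for brain. Take particular care not to tear the oesophagus, which runs just beneath the brain between the connectives. Pass each brain through three or four dishes of sterile saline before dissociation, and avoid pooling, so one animal can't spoil a batch.

To find the source, incubate each final wash in medium, alongside a dish left open on the bench during dissection. Growth only in the washes implicates the animals. Clean the cages and replace moist food daily too, since yeast thrives there in warm weather.

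If losses continue, add two minutes in 0.5% sodium hypochlorite before the sterile rinses, and use 0.25 µg/ml amphotericin B for the first two days of culture, checking neurite growth against untreated dishes. Discard contaminated cultures unopened and clean their humid chamber, as rescue rarely works.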